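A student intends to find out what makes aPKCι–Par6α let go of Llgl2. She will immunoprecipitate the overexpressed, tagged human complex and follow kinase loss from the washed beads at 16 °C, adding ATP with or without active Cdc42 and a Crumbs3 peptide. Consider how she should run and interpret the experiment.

**1. What is the usual reading, and why does it fail?**
Release by ATP alone is taken to mean that regulators are unnecessary or an inhibitor washed away. Yet this complex's rapid ATP-only release largely disappears after ADP preloading.

**2. What should she do?**
She should preload with 10 μM ADP and 10 mM MgCl₂, then add 100 μM ATP with or without 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM peptide.

**3. What decides the matter?**
If only the complete mixture clears the kinase by 15 minutes, she should conclude that efficient release from preloaded beads needs the regulators.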